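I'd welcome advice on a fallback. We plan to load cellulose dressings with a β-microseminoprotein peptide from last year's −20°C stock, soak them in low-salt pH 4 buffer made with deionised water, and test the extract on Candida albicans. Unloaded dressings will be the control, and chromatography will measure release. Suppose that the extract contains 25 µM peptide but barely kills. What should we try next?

You would have a substance present in quantity but not working, after long storage and contact with another material. Both give a molecule opportunities to gather an inhibitor, and at micromolar concentrations very little contaminant is needed. Your chromatogram would count inhibited and working peptide alike, so you might conclude that loading ruins it and drop a workable dressing.

I can't say whether cellulose contributes, but the stock itself is a candidate. After storage these peptides can fail to kill in acidic buffer to which nobody has added calcium. Trace calcium probably binds them, and EDTA restores activity.

Before reformulating or reordering, premix the extract with 25 µM EDTA and compare it with unloaded-dressing extract containing the same EDTA. In parallel, test 25 µM stock peptide with equimolar EDTA against EDTA alone, and without EDTA against buffer. Allow four hours at 37°C before plating. If the stock needs EDTA too, the trouble precedes loading, and you should keep that lot and label it accordingly.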